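Knocking down a receptor is supposed to show how much it contributes. With US28, which signals without a ligand, a tenfold drop in protein leaves roughly half the output, probably because a little nearly saturates the downstream machinery. I take from this that a distant output can badly understate an upstream loss.

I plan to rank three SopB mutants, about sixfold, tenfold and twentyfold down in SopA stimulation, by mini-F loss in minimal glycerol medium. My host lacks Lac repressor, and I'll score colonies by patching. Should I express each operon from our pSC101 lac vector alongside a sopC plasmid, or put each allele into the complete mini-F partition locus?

My mutations amount to a knockdown of activity, and stability is my distant output. With the genes beside the centromere, I should expect the mildest to look normal and even the worst to raise loss only about sixfold. I'd have little to rank. Whether saturation explains this is unknown.

Separate supply uncovers what that layout conceals, stretching such effects to between a few hundredfold and a thousandfold, so I'll rank with pSC101. The test plasmid must lack partition and killing genes. I'll first verify full stabilization by wild type against empty vector, then select only for pSC101 and sample early. I'll also measure the native-locus versions, to report what the natural system tolerates.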